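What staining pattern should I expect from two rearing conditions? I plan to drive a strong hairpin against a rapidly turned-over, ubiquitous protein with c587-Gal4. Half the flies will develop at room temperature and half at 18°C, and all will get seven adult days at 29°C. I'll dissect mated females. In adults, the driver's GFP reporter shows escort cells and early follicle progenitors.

Best answer: The tempting forecast copies the reporter, but that swaps the outcome you want for a signal with different requirements. Such substitutes undercount whenever the outcome can occur without them. Toxicologists see this in kidney tubule chips, where dying cells sometimes fail to raise a standard injury marker, possibly because they must also shed it.

Here protein loss is the injury and GFP is the marker. A trickle of Gal4 activity can probably silence your gene without producing visible fluorescence, so you'd predict too small a territory and might mistake the extra loss for failed staining.

Which additional cells are hit has to be known for each driver. For c587 it's the cap cells, in addition to escort and early follicle cells. Expect cap cell staining to be possibly undetectable in your room-temperature group, and still reduced in the 18°C group. The evidence is too qualitative for a percentage. Stain some flies before the shift, since larval knockdown may contribute. In both groups, compare cap cells with cap cells from identically reared controls, and use germ cells as your internal staining reference.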